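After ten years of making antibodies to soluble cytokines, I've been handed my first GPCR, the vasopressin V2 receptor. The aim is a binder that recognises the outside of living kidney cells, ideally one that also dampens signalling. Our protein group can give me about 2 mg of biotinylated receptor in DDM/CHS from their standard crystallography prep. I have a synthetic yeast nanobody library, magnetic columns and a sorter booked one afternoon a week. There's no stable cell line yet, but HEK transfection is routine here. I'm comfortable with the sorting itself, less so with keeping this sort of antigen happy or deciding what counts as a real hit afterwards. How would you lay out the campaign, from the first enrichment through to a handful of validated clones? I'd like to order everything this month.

I'd enrich on protein but bring in cells early, because detergent selections readily yield intracellular binders. First check the construct, as crystallography versions often carry fusions, truncations and a bound ligand that could hide your epitope or form part of it.

1. Order tagged wild-type V2R, V1aR and oxytocin receptor plasmids, vasopressin, tolvaptan, a dissimilar antagonist, the prep's exact ligand, a cAMP kit, streptavidin and anti-biotin beads, and DDM/CHS.
2. Freeze single-use receptor aliquots and check one by size exclusion. Keep everything cold, with about 0.05% DDM and 0.005% CHS in every wash.
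3. Run two magnetic rounds at 0.5 to 1 µM, initially covering library diversity tenfold. Deplete against beads and any fusion partner, and alternate detection reagents.
4. Sort at 100 nM, then 20 nM. Tolvaptan stabilises the inactive receptor but may exclude pocket binders, so keep a ligand-free arm if the protein tolerates it.
5. Pan twice on V2R-transfected HEK monolayers, without detergent, depleting on mock transfectants. Pan with and without the prep's ligand, since even the ligand-free arm may yield clones that need it to bind cells.
6. Screen about 200 clones as crude bacterial extracts by flow on live, EDTA-lifted cells, with vehicle and each ligand (10 µM preincubation, 5 µM thereafter, including washes). A real hit stains in proportion to receptor expression in any condition and ignores mock cells and related receptors.
7. Purify ten distinct clones, favouring those that bind without drug, and test cAMP inhibition against EC80 vasopressin, with forskolin as a specificity control. For antagonist-dependent clones, titrate that antagonist with and without nanobody. Confirm on collecting duct cells, checking species cross-reactivity.

Allow three to four months. If binders are weak, try Fc fusions or affinity maturation. If none stain cells, restart cell panning from your saved first-round pool.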